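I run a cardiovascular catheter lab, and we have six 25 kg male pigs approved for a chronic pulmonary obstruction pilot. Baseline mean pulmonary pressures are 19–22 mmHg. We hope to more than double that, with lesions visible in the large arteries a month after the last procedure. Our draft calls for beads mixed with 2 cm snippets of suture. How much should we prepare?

Skip the beads and cut longer pieces, because that mixture lodges distally and gives mild hypertension. Prepare thirty 15 cm strands of size 0 silk per session, since this length plugs large arteries durably. Deliver 15–30, one per saline flush. Embolize left, right, then left, a week apart, preserving the right cranial branch. Halt once mean pulmonary pressure tops 40, 45 and 50 mmHg in turn, or earlier with hypotension, reduced output or full occlusion. Anticipate about 50 after four weeks. Evidence is sparse, so check placement angiographically.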